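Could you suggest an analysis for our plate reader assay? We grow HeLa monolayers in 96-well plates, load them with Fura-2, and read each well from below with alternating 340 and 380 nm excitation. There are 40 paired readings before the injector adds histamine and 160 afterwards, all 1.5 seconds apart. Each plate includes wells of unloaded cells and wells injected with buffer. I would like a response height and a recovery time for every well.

Your export probably offers the ratio minus its starting average, but hold off on using that. In a plate reader, just as on a microscope, the two Fura-2 signals can weaken at different rates, so the ratio moves even when calcium does not. A downward trend shortens apparent recovery and an upward one prolongs it. Remove the trend first.

1. Subtract the unloaded wells' readings at each wavelength, then divide 340 by 380 to get R(t).

2. For each well, fit D(t) = a·exp(−bt) to the 40 readings before injection, with b free to be positive or negative. A well already averages many cells, which helps keep noise down.

3. Keep every later reading out of that fit, including the last few. This matters most. Calcium can settle above rest while histamine is present, and a curve drawn through that tail would treat the remaining response as an artefact.

4. Project D over all 200 readings and calculate Rc(t) = R(t)·D(0)/D(t). You divide because fading scales the signal.

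5. Average the corrected readings from before injection, dropping any more than two standard deviations from their mean, and subtract this value.

6. Record the peak height A and its time tp. Fit the falling phase with A·exp[−(t − tp)/τ], where τ is your recovery time. If the residuals reveal a plateau, add a constant, still working on corrected data.

7. Process the buffer wells identically. They should come out level through the final reading, apart from any injection blip. Also shift b by its uncertainty and see how far A and τ change.

Be sceptical of long recovery times from faint or barely responding wells, and do not trust a projection from an unsettled baseline. If the projected change over five minutes is trivial beside your weakest response, you can omit the correction.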